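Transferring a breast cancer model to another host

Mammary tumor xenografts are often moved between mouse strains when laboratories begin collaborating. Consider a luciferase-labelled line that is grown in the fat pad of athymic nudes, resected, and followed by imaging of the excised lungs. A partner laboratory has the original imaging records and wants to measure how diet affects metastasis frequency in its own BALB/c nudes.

A new host can alter the size of metastases without evidently altering their frequency. If all deposits fall below the camera's threshold, affected lungs look negative, and larger groups cannot help.

Make histology the planned endpoint. In about ten untreated mice of the new strain, image every lung, then fix it and examine evenly spaced stained sections. Calculate group sizes from the histological incidence, and adopt imaging only if it detects the affected lungs.

This check matters because the evidence comes from Ewing sarcoma, varies among laboratories, and may not extend to breast lines.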